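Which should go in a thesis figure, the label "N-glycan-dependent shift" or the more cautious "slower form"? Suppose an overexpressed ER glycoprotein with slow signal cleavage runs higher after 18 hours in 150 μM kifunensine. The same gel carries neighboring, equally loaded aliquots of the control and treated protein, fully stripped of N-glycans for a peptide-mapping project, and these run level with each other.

A band's position reflects its N-glycans and the rest of the molecule. Approximately, then, the observed gap is G + R, where G comes from N-glycan differences and R from anything else. Removing N-glycans from both samples leaves R.

After long, high-dose kifunensine treatment, R can exceed zero for overexpressed EDEM1 in 293 EBNA cells, for unknown reasons. Here the stripped aliquots co-migrate, so R is zero within the gel's resolution and the gap equals G. No further test is needed. Use "N-glycan-dependent shift."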